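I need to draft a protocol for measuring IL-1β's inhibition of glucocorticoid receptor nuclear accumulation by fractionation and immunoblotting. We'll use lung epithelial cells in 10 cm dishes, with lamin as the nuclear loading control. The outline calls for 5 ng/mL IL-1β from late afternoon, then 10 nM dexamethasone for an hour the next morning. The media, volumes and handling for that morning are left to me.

The outline says when the first treatment starts but never when it stops. By habit I would stop it on starting the second, and that would quietly turn a test of interference into a test of persistence. A change that needs hours to set in could still be gone within minutes to an hour of losing its stimulus.

Here, pouring off the overnight medium and adding only dexamethasone would give the cells their entire steroid response free of IL-1β. I'd expect nuclear bands of about equal strength, and I might waste weeks adjusting a fractionation that was working.

Could overnight loss of receptor carry the effect through? I shouldn't count on it, because that loss is modest and pretreatment alone leaves no detectable nuclear deficit. Cytokine added only with the steroid doesn't produce one either. The drop, about 30% by imaging, takes both exposures, and its mechanism remains open.

So at sixteen hours I'll give the test dishes 10 mL of warm medium containing 10 nM dexamethasone and fresh IL-1β at 5 ng/mL. Steroid-only, vehicle and cytokine-only dishes will get the same change. I'll add pretreatment-only and co-treatment-only dishes to confirm the pattern in our hands. After one hour I'll chill and harvest directly, blotting nuclear, cytoplasmic and total receptor, and the written protocol will list the contents of both media.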